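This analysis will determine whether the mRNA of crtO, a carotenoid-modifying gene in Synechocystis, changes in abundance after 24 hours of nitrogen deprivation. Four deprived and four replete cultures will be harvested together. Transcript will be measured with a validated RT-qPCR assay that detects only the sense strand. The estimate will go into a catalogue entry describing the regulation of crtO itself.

A single target is inadequate when it stands in, unvalidated, for a pathway. Within the microcystin cluster of one Microcystis strain, nitrogen deprivation sends RNA-seq readings in different directions even as product per cell decreases. Here, however, the gene being measured is the whole subject of the question, and the assay separates its mRNA from antisense RNA. Nothing the other carotenoid genes do could make that answer wrong, so the standard analysis applies.

Technical replicates will be averaged within each culture, and controls without reverse transcriptase will be inspected for DNA carryover. For each culture, ΔCq will be the crtO quantification cycle minus the mean cycle of reference genes that are stable under this treatment. Subtracting the replete mean from the deprived mean gives ΔΔCq. With amplification efficiencies near 100%, fold change is 2^(−ΔΔCq). A 95% confidence interval will be calculated on the cycle scale, using cultures as replicates, and then converted.

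We will assay crtO as the only target and enter its fold change and interval in the catalogue.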